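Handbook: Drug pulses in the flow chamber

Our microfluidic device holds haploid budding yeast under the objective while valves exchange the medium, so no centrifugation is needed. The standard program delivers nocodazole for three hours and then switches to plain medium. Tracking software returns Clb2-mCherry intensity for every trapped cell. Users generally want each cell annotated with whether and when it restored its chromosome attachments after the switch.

Annotating every Clb2 drop as "reattached" could overstate recovery twofold or more. The drop establishes only that APC/C is active. Following a long arrest, cells commonly slip through a checkpoint that is still signalling. Perfusion removes the drug, but attachment still takes time, and modelling suggests that partial reattachment makes escape easier.

1. Load cells expressing both Mad2-GFP and Clb2-mCherry, and begin in G1 to obtain a baseline. Take about eleven Mad2 planes at 0.3 µm spacing so that small foci are captured.
2. Subtract background, average Clb2 across mother and bud, and smooth the trace. Find the beginning of sustained decline, since classification depends on that moment.
3. Tabulate arrested cells and partial degraders, which lose less than half their signal in 90 minutes, separately. Neither shows a full exit.
4. Deconvolve each Mad2 stack, make a maximum projection and run a Laplacian-of-Gaussian filter to pick out spots. The cell's maximum is its localization index.
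5. Place the cutoff at 1.1 times the highest G1 index. Vary it slightly to confirm that borderline cells do not drive the conclusion.
6. Make the decisive call at degradation onset: cells above the cutoff slipped, and those below satisfied the checkpoint. Slippers tend to leave sooner, but timing cannot identify them.
7. If you need Mad2 amounts, sum a 5×5 pixel box around the focus in average projections without deconvolution, which preserve intensity. Earlier slippers should retain more.
8. Follow a marked chromosome through division, because Mad2 is only a proxy for attachment. Convert its error frequency p to 1 − (1 − p)^16, assuming that all 16 chromosomes behave alike and independently. Agreement with the slippage fraction is supportive, although it does not prove that every slipper missegregates.

Measure the proportions in this chamber, since values from another protocol may not transfer. Label older single-colour runs "APC/C activation, attachment unknown."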